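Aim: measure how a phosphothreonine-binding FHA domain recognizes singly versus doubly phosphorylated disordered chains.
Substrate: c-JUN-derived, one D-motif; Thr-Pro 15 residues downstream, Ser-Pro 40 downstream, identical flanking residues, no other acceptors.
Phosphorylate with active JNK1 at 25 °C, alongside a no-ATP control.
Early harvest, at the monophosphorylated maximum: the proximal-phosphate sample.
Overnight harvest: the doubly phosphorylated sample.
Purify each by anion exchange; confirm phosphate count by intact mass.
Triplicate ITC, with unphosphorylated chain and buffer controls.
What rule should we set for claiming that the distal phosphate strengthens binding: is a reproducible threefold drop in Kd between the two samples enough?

The two samples are meant to differ only by a phosphate on the distal serine. Harvest time also differs, but proteolysis or oxidation overnight would show in the intact mass, and anion exchange should remove kinase and nucleotide from both. The unphosphorylated chain and buffer titrations cover background binding and dilution heats.

That leaves the position of the phosphate in the early sample. Calling it proximal assumes that JNK1 modifies the threonine well before the serine. Identical flanks do not ensure this, since the acceptors themselves differ and a docked kinase need not favour the nearer site. A residue 40 positions along a flexible chain is within reach, and many such kinases prefer serine, although for JNK1 the evidence that this matters more than distance is mixed across labs. The monophosphorylated pool could therefore contain much phosphoserine-only chain. The two isomers have the same mass and essentially the same charge, so intact mass cannot distinguish them and anion exchange may well not.

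An FHA domain would distinguish them, because its pocket selects phosphothreonine. Every doubly phosphorylated chain carries that ligand, whereas only some early chains might. If a third did, titrating chain into protein could give an apparent Kd about three times too high, even if the distal phosphate contributed nothing. An odd stoichiometry might give warning, but it is easily blamed on concentration error and is poorly determined for weak binding. Triplicates would simply reproduce the bias.

A threefold drop is therefore not enough on its own. Before ITC, quantify site occupancy in the purified early sample, for example by NMR or by cleavage between the sites and calibrated LC-MS. If at least about 95% is phosphorylated on threonine, use it. If it is mixed, replace it with the same sequence bearing phosphothreonine alone, made by synthesis or ligation. The rule should then be to claim strengthening when the doubly phosphorylated chain binds more tightly than this verified reference, with a confidence interval on the Kd ratio that excludes one after allowing for concentration error. A reproducible threefold drop should meet that standard.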